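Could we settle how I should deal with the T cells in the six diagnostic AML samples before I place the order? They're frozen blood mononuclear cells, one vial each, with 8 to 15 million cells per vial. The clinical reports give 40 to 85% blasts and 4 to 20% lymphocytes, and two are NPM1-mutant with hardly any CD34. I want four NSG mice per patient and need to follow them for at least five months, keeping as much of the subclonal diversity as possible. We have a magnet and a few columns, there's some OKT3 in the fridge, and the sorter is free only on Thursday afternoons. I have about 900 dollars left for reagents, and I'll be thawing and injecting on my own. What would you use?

I'd use the OKT3. With up to 20% lymphocytes and five months of follow-up, graft-versus-host disease is a real risk, and coating the T cells controls it with almost no cell loss. Avoid CD34 selection, which can discard leukemia-initiating cells, especially in your NPM1-mutant cases.

Thaw dropwise into warm medium with 20% serum and about 100 µg/mL DNase I, wash and count. Add roughly 1 µg OKT3 per million cells, leave for 30 minutes on ice, and inject without washing. Split each vial evenly, which should give 1 to 2 million live cells per mouse, intravenously, within a day of about 2 Gy. Thaw only one or two patients at a time, and save a small pellet from each as your baseline for clonal comparisons.

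Check that the OKT3 is in date, azide-free and low in endotoxin. You'll need under 100 µg, so a fresh milligram of in vivo grade antibody is ample and should fit your budget.

CD3 beads with LD columns are the better choice if you also need T-depleted cells for culture or sequencing, but expect to lose some blasts. Use them too if you switch to injecting into bone, where coated T cells may escape clearance and outgrow a weak graft. That may not hold in every lab, so check for CD3 in your bleeds. Sorting isn't worth the losses or scheduling.

Bleed monthly from week 4 for human CD45, CD33 and CD3, using a CD3 clone other than OKT3. If T cells appear, give OKT3 intraperitoneally, up to 10 mg/kg.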